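Read hastily, ancient dental plaque suggests that a gum bacterium acquired its virulence genes recently. But old samples often contain a sister species that lacks those genes, and its DNA gets assigned to the familiar one. The apparent evolution reflects which species was sampled. Whenever a mixed source is represented by different parts, comparisons inherit the differences between those parts.

**Exercise.**

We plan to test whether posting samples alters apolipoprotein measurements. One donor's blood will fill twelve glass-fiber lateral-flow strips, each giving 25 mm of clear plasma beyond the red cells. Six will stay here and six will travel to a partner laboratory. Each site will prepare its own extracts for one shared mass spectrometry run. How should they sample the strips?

**Solution.** Two sites choosing their own pieces may choose different material. Positions along the strip correspond to the two species, and posting corresponds to elapsed time. If only the home laboratory cuts beside the red cells, the post will be blamed for a loss.

The direction has to be learned by measurement: the first 5 mm can yield nearly twice as much protein per area as the rest, for unknown reasons. Confirm this on your device, then have both sites discard that band and extract one piece from 5 to 20 mm. Correct shared offsets by multiplying each response by the group's mean total protein divided by that strip's total. Do this separately for posted and unposted strips, so that any real overall loss survives.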